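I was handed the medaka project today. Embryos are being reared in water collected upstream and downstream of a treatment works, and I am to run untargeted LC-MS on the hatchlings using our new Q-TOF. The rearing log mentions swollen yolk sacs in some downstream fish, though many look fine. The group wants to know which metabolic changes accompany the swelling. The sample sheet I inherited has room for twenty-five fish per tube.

What would a tube of twenty-five tell me? It would give an average of swollen and normal fish, whose profiles may be quite different. I need each profile attached to one animal's appearance, so my default should be one hatchling per tube.

My worry is signal. Still, a four- or five-day zebrafish larva can provide as many filtered features as ten on a sensitive Q-TOF. Ion suppression and saturation might explain that, although I can't assume so. Other groups have had mixed outcomes, and medaka are another species, so I have to check here.

I'll freeze-dry spare hatchlings in ones, twos and tens, mill each sample in 500 µL of 80% isopropanol and centrifuge. After filtering on blanks, dilution response, repeatability and detection rate, I'll compare feature counts. I'll also compare precision and the metabolites we care about, because matching totals guarantee neither.

Unless singles clearly fall short, I'll photograph, score and freeze each fish separately, then run 8–12 per water source, covering both appearances. Leftover controls can become the pooled quality-control sample.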